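Anyone using CRISPR interference would assume that earlier induction hits harder. Yet repressing a gene needed for the sole carbon source can slow bacteria less when begun at inoculation than in early exponential growth. Possibly the head start lets weakly repressed cells dominate.

I also read that plasmids carrying a whole phage-defence operon can emerge from an ordinary cloning strain inactivated, perhaps because working copies harm that host. Both readings suggest that growth favours whichever cells escape the manipulation.

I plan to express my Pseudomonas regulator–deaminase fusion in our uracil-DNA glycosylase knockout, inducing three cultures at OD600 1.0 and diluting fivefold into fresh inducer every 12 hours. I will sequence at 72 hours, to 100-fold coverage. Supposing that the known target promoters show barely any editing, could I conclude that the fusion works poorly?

I too would be judging an alteration after its carriers had competed. Lightly edited cells are my equivalent of weak repression or broken operons, and their spread could make me discard a good construct. Changing hosts is no obvious cure, since the cost would come from the very mutations I want to count.

So I couldn't conclude that. Editing can peak near 24 hours and then sink at every target, even with passaging this gentle, probably because edited cells fall behind. I'll save pellets at 12, 24, 48 and 72 hours, Sanger sequence several strong and weak targets, and use the peak sample both to judge the fusion and to sequence genomes.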